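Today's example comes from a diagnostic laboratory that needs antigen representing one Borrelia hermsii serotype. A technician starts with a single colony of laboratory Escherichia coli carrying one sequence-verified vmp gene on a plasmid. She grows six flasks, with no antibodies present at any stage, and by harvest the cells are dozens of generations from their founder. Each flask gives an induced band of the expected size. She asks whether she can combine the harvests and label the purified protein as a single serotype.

The detail to notice is that these cells are E. coli holding just one vmp gene. Let us see why that settles her question.

Borrelia hermsii itself carries an archive of silent vmp genes, and gene conversion occasionally copies one into the expression locus. Antibodies select among the resulting cells, but the copying happens without them. If she had expanded the spirochete in SCID mice for ten days, I would tell you to expect founder and variants together in most cultures. She would need an earlier harvest and a separate check of each culture for mixtures.

Her flasks, however, contain no such archive. However many times those cells divide, they have no second vmp gene to copy. They can lose a plasmid or pick up an ordinary mutation, as any expression culture can, but they cannot switch serotype in this way.

So she proceeds as she would for any recombinant protein. First, she checks her records to confirm that all six flasks came from the verified clone and were grown under plasmid selection. Second, since each already shows the right induced band, she combines the cell pellets. Third, she lyses the cells and purifies the protein by the established procedure for that construct. Fourth, she runs a gel to assess host contaminants and degradation, and confirms identity by immunoblot with the matching antibody. Fifth, she measures the concentration and tests the lot against the assay's usual positive and negative sera. Last, she freezes aliquots labeled with the serotype and lot number.

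You can therefore tell her yes. She may choose her harvest time for yield and protein quality, and she has no reason to sequence dozens of clones in search of other serotypes.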